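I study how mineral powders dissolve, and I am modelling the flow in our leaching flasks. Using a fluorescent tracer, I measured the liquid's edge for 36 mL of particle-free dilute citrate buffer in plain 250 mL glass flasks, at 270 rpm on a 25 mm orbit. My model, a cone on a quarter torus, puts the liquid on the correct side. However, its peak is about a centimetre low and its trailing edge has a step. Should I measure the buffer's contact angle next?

Fix the wall first, because contact angle and surface tension barely move this outline. Your quarter torus meets the cone at a kink, which can cause both symptoms despite shifting the wall by under a millimetre. Check whether the step lies at that junction's height.

Measure the widest inner radius R, corner radius r and cone angle α from vertical. Extend the arc to 90° + α, joining at height r(1 + sin α) and radius R − r(1 − cos α). Most of the gap should close, though only a rerun will establish how much at your settings.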